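A microbiologist who sees an iron-starvation gene turn up naturally assumes that the bacteria lack iron. But in mutants missing their efflux pumps, a stress pathway drives one such gene up by itself. Other iron-responsive genes don't budge.

A fly geneticist faces something similar. Boost growth signalling in the wing, and two standard indicators of the regulator Yorkie fall, although Yorkie shows no detectable slowdown. A response promoting cell death may be lowering both.

What they share is a logic: the manipulation has its own path to the indicator.

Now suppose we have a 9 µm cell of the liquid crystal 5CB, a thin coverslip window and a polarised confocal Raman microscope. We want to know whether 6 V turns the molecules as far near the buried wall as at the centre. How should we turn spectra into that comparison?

Does our manipulation have its own path to the detector? It does. Voltage is our mutation, peak intensity our indicator, and refractive index our side route. Switching changes that index, which reshapes the focus differently at each depth. Extra dimming then reads as extra turning, so a mostly optical difference could pass for an effect of anchoring.

We can't remove this route, but we can measure it. Polarise along the rubbing direction and collect two bands together: 1605 cm⁻¹, which senses orientation, and 625 cm⁻¹, which doesn't. Divide the first by the second in every spectrum. Only then calculate off over on, and compare the wall with the centre.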